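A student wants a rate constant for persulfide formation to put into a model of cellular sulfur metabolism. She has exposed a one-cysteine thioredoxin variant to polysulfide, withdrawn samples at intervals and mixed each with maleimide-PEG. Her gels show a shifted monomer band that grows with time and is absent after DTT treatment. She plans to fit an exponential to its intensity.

Begin with what feeds that band. At time t, let p(t) be the fraction of subunits carrying a free persulfide or longer chain, and d(t) the fraction in covalent dimers. Maleimide-PEG labeling can break sulfur-bridged dimers, converting some share c of the dimeric subunits into monomers with reducible tags. Assuming free chains label completely, the shifted fraction is

S(t) = p(t) + c × d(t).

Thus S = 1 fits p = 1, but it equally fits p = 0 with c = d = 1. Her curve could be timing crosslink formation, and DTT cannot tell her, since it strips the tag in either case.

She therefore needs d independently. At every time point, she should also take an aliquot without label and run it promptly, unboiled and unreduced, remembering that it may keep reacting until loaded. Its band intensities give

d = dimer/(dimer + monomer).

If d stays near zero, she can fit S as formation of persulfide or longer chains. Otherwise p lies between S − d and S, cannot exceed 1 − d, and the model needs a crosslinked species. Evidence for the cleavage is qualitative and comes from one protein, so she cannot borrow a value for c.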